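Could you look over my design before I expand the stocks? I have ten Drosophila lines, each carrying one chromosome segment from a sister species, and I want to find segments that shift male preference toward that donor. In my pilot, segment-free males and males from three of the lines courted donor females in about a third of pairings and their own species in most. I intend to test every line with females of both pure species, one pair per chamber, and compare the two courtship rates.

A hasty verdict that you need hybrid females would cost you an extra cross for no clear gain. Such intermediate targets help when males reject donor females so completely that one segment can alter preference without lifting courtship above zero. Your pilot males already court donor females about a third of the time, so a shift has room to show. Go ahead with the two pure species.

Divide each line's males evenly between the targets and run both on the same days. Fix the scoring rule beforehand, such as courtship in at least three of 30 minutes, and use your pilot rates to calculate sample sizes for the smallest change you care about.

For each line, subtract the fraction courting recipient-species females from the fraction courting donor females. Use Fisher's exact test, with Holm correction over the ten lines, and look for positive differences that set a line apart from the others. Your planned comparison within lines also helps keep general sluggishness from being read as preference. Retest promising lines with fresh males.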